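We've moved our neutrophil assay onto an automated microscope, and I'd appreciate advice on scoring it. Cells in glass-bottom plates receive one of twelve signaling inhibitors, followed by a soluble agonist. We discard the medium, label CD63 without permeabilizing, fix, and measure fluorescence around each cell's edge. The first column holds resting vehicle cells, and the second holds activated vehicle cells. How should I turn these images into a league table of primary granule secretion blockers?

Start by keeping the medium, because your table should come from the myeloperoxidase (MPO) in it. Edge fluorescence includes CD63 delivered by vesicles other than primary granules. Depending on the target, a complete secretion block might erase the response or leave around half the staining.

1. Redraw the plate so that every inhibitor has equally seeded wells with and without agonist. Blocking kinases can dim resting cells, and column one cannot reveal that.
2. After stimulation, chill and spin the plate, then collect the medium for MPO ELISA.
3. Image as before, adding a viability dye before fixation. Remove toxic compounds, as leaked MPO mimics secretion.
4. Take the difference with and without agonist for each inhibitor, divide by the corresponding vehicle difference, subtract from one and multiply by 100. Do this separately for MPO and fluorescence.
5. Sort by average MPO inhibition from at least three independent runs, listing the imaging score next to it.

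Support for this discrepancy is narrow. If both scores agree across your compounds and agonist, imaging alone will serve afterward.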